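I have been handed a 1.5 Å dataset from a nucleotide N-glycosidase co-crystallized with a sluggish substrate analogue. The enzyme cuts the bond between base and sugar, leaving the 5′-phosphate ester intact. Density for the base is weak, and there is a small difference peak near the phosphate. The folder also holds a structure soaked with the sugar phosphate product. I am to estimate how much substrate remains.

Maps like this arise when reacted and unreacted sites are averaged. If water had attacked phosphorus, I would want co-crystals aged to completion, because product formed there can retain an inverted phosphate pose that soaking misses. But this enzyme attacks carbon, so its phosphate never inverts. I will use the soaked product as usual, refining substrate at q and product at 1 − q. The base density will give me q, provided the freed base departs. Afterwards I will check the small peak for a water or a shifted phosphate.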